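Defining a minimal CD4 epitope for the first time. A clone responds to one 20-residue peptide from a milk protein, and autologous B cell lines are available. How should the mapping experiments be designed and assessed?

Use truncations from each end, comparing full dose responses.

1. Establish restriction with anti-DR, DQ and DP blocking, then partially matched B cell lines.
2. Order peptides shortened in two-residue steps from either end, at over 90% purity, then refine the boundaries by single residues.
3. Pulse irradiated autologous B cells with 0.001 to 10 micromolar peptide for two hours, and wash to limit T cell self-presentation.
4. Combine 50,000 with 20,000 rested clone cells in triplicate, including unpulsed and 20-mer controls. Measure the clone's main cytokine at 24 to 48 hours.
5. Compare EC50 values and maximal responses, since high doses disguise poor peptides. A reproducible severalfold potency loss or lower maximum suggests an important residue, possibly outside the nine-residue core.

Finally, test the peptide combining both boundaries, usually 11 to 15 residues, restoring flanks if potency drops. Keep four native residues before the core unless a shorter version matches the 20-mer on both measures, since even the outer two can add potency for some epitopes. Confirm natural processing with whole protein.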